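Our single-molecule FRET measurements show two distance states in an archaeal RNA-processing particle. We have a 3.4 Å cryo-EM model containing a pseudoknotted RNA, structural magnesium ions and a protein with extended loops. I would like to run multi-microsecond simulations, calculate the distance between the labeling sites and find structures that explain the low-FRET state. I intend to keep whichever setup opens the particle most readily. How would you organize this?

Selecting for easy opening could select for damage, since a disintegrating particle also separates your labels. Polarizable O3P water with ff19SB/OL3 can disorder the protein in a few hundred nanoseconds. Fixed-charge OPC can undo intricate RNA folds and binding interfaces on longer timescales. Either could imitate your second state.

Start by cataloging the loops, chain ends, magnesium sites and pseudoknot contacts, especially near the labels.

Make two fixed-charge versions, each with its own matching ion parameters. Use ff19SB/OL3 with OPC for one and ff14SB/OL3 with SPC/E for the other, which may be gentler on folds that depend on 2′-OH contacts. Restrain the structural magnesium, and provide 0.15 M salt and a solvent margin of 10 Å or more. Minimize, then equilibrate while successively restraining the whole solute, heavy atoms, backbone and nothing.

Collect about four 500 ns trajectories per version before lengthening them. NPT at 310 K with hydrogen mass repartitioning and 4 fs steps is workable for OPC.

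Most importantly, plot interface and tertiary contacts beside the label distance for the full duration. Distrust openings that coincide with lasting contact loss in only one version, however good the first 500 ns looked.

Give the protein and RNA their own RMSD histograms. A high, wide protein distribution is a warning, although a narrow shift may just be relaxation. Check residue fluctuations and magnesium distances, see whether principal component loadings concentrate in fraying ends, and look at the open frames.

Score interface hydrogen bonds using both tight (under 3.0 Å, over 135°) and generous (under 3.5 Å, over 120°) limits. At your resolution these counts may differ twofold, so never compare across definitions.

If nothing opens, try enhanced sampling with fixed charges. Should you need polarization, AMOEBA takes about 75 times longer and may still unsettle long loops.

These water effects are documented in few systems, and an intact model can still be wrong. Test any candidate state with another label pair.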